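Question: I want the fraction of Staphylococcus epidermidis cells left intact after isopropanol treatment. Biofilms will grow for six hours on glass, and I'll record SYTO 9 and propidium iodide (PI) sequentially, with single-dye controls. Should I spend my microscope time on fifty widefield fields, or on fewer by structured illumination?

Best answer: Bleed-through is the familiar concern, but your single-dye controls let you handle that.

Notice instead that a cell must retain something to be scored as harmed. Whenever harm can strip that thing away, the worst cases go uncounted. Brain immune cells that develop without the actin regulator Arp2/3 show the pattern: for unknown reasons, the most altered lose much of the marker used to collect them.

Here, a bacterium drained of nucleic acids would give PI nothing to bind, making isopropanol look too gentle. In ethanol-treated S. aureus, apparently empty cells can also keep a SYTO 9 rim that PI doesn't displace, and widefield blurs them into live-looking dots. Reports are mixed, so for your system this is a suspicion to test.

Choose structured illumination, and include untreated and killed controls. Count green interiors without PI as intact, and both red interiors and hollow green rings as damaged. Divide intact cells by all three classes together. Unless red shells around green interiors are common, any widefield green fraction is only a ceiling on survival.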